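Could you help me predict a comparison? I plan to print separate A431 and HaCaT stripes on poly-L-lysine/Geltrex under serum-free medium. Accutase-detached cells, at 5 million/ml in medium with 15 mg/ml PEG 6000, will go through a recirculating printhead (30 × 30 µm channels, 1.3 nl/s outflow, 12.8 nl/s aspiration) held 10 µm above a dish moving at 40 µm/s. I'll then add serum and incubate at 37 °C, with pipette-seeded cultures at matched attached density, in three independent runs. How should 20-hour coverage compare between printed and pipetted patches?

The comparison turns on whether a cell that lands from your printhead is in worse condition than one that lands from a pipette, so I would start with shear. Your outflow gives a mean speed of about 1.4 mm/s and a wall stress of roughly 0.5 Pa, experienced briefly. Aspiration gives about ten times that, but mostly acts on cells being removed. Acute membrane damage generally takes tens to hundreds of pascals over such short exposures, so you have a wide margin. The 10 µm clearance is less than a rounded cell's diameter, but with the usual tilted tip, cells leave into an opening space. Scraping would show immediately as gaps or smears in the stripe.

Next I would ask what the chemicals do besides their intended jobs. PEG can fuse membranes and dehydrate cells, but fusion takes roughly 30–50%, and you have 1.5%. That adds only a few milliosmoles and modest viscosity, with mild crowding that may encourage adhesion or some clumping. Recirculation and the later medium addition also dilute it. Accutase is gentle, and a short serum-free interval is well tolerated by both lines. Poly-L-lysine can damage membranes when free in solution, but as a rinsed coating it mainly captures cells, while Geltrex supplies ligands for spreading. Serum then provides further attachment factors and growth support. None of these looks strong enough to cause delayed losses, and matching attached density removes differences in capture efficiency.

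I would expect similar 20-hour coverage in printed and pipetted patches for each line, with printed cells surviving, spreading and beginning to divide normally. Densely laid stripes should merge into largely continuous epithelial patches without printing-related holes. Compare equivalent interior regions at matched local density, since narrow stripes can spread outwards at their edges, and compare each line with its own control.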